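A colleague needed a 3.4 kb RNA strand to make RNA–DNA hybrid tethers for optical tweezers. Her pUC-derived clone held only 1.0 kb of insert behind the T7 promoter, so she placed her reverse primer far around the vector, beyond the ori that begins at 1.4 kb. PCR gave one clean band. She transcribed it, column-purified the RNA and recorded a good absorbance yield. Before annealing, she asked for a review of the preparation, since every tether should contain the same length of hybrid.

Remake the template so that all 3.4 kb is free of the replication origin. A pUC origin can stop roughly half of the T7 polymerases crossing it, although no terminator is annotated. Her tube may therefore hold many shorter strands, which would give incomplete hybrids. The clean PCR band offers no protection because amplification copies the responsible sequence, and absorbance counts short and long RNA together.

Her usable length is 1.4 kb, leaving a shortfall of 2.0 kb. She should clone at least that much extra DNA between promoter and origin, then place the reverse primer to end the transcript at 3.4 kb. Alternatively, she can amplify an origin-free region from another source with a promoter-bearing forward primer. Either template must contain just one T7 promoter.

Before annealing, she should run a small, DNase-treated reaction on a denaturing gel, since new DNA can bring new stops. The evidence does not cover every condition or both directions through the origin, so loading the old RNA alongside will show whether that batch was affected.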